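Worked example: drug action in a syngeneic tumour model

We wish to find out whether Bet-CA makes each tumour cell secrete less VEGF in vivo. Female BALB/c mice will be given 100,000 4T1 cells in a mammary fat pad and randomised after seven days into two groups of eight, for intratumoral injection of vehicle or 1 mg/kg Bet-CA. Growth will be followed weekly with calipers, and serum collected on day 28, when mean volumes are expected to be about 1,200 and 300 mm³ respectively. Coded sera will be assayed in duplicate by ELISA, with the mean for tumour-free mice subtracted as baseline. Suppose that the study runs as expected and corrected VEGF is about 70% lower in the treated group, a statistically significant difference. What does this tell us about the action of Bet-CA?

I need secretion per cell, but serum VEGF reflects the output of the whole tumour, balanced against clearance. Subtracting the tumour-free baseline removes normal host production without correcting for tumour size. Treated tumours are a quarter as large, so unchanged secretion per cell would predict roughly 75% less VEGF. That accounts for the entire 70% fall. Per unit volume, the treated value is 0.30/0.25, or about 1.2 times control, although necrosis and stroma make volume a rough guide to cell number.

I also wonder about letting the blood clot, which releases VEGF from platelets. Large 4T1 tumours raise circulating myeloid cells, another source, so some of the signal may be host-derived and also follow tumour burden. The needle and vehicle worry me less, since both groups receive them.

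I would conclude that Bet-CA restrains tumour growth and that serum VEGF falls about in proportion. This gives no evidence that each cell secretes less, though it doesn't exclude it. To test that, I would compare size-matched tumours shortly after dosing, before growth diverges, measuring tissue VEGF per viable tumour cell, supported by VEGF mRNA in sorted tumour cells or their short-term secretion ex vivo.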